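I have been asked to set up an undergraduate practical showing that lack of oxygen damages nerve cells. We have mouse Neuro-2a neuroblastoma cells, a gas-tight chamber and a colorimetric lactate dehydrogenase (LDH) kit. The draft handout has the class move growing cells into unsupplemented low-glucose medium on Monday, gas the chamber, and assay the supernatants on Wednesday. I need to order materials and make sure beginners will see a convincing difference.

The customary choice is to leave serum out for a clean LDH background, but that could leave my class with no injury to see. Starved neuroblastoma cells apparently spend so much less ATP on making protein that glycolysis can sustain them.

I will order fetal calf serum and keep it at 10% throughout. The complete exposure medium needs about 15 hours under 95% N₂/5% CO₂, and goes on just before we seal the chamber. Students can deal with background arithmetically: percent release = 100 × (sample − blank)/(maximum − blank). Each condition gets a blank of its own medium and separate Triton-lysed wells. I will also prepare demonstration wells with 5 µg/mL cycloheximide, since slowing translation ought to protect.

Will mouse cells behave this way? I cannot assume so. The evidence is from a single human line, and some non-neuronal tumour cells die more readily in hypoxia when serum is cut. I will rehearse with and without serum, in air and hypoxia, for 24, 48 and 72 hours, then timetable the class around obvious but partial damage.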